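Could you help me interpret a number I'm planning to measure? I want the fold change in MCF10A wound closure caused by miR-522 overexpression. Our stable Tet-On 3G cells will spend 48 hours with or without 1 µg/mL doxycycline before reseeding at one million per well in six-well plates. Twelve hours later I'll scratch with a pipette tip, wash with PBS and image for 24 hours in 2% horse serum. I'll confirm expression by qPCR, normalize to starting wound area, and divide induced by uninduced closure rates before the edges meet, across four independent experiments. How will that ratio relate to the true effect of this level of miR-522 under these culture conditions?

The scratch assay was built around adherent cells that form a continuous sheet and advance into a gap. MCF10A fits that description well, and a million cells per six-well dish well should be near confluence after twelve hours. Both arms need intact monolayers and similar scratch widths, because normalizing to starting area makes narrower wounds appear faster. The first images will show this, and absolute area closed per hour removes the width dependence.

Doxycycline is the other difference between the arms. It can inhibit mitochondrial translation and metalloproteinases, but 1 µg/mL is about 2 µM, below the concentrations usually needed for substantial metalloproteinase inhibition. Mild metabolic slowing is plausible and could matter for a difference of roughly 10–20%, but is unlikely to create or conceal a large effect. A control line lacking the miRNA, tested with and without doxycycline, would resolve a small result.

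Division may also contribute, since 2% serum does not fully arrest these cells, particularly with EGF present. However, the stated quantity is wound closure, so any change in proliferation caused by miR-522 belongs to the true effect. It would only complicate a claim specifically about motility.

The ratio should therefore be a reasonable estimate of the true fold change in closure at the expression level achieved, with no large bias expected in either direction. Keep doxycycline in the induced wells through reseeding and imaging, and take the qPCR samples from both arms during that window so that the measured expression matches the measured closure.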